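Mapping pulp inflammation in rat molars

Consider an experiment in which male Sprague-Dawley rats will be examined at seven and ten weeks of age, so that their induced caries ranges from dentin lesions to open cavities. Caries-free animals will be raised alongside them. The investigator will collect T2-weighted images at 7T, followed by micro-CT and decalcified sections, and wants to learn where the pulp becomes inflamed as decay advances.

Contrast in these images comes mainly from the amount and mobility of water. Enamel and dentin contain little and are dark, whereas watery soft tissue is bright. Because inflammation often adds fluid, it is tempting to equate bright pulp with pulpitis.

In young rats, however, the horns of sound molars are almost always bright while containing no CD43- or CD68-positive inflammatory cells. Cusp wear and naturally water-rich young tissue are both possible explanations, and neither is proven. Every reading must start from this normal appearance.

Begin by classifying each lesion on micro-CT without consulting the MRI. A moderate lesion reaches the middle third of the dentin, a deep lesion reaches the inner third, and an exposure opens the pulp.

Image carious and sound animals of each age under identical conditions. Suitable settings are 0.3 mm slices, a 3500 ms repetition time and a 36 ms echo time.

Where only the horn is bright, report the scan as nondiagnostic. This is the most consequential rule. It avoids condemning healthy teeth, and it avoids clearing moderately carious teeth, whose similar-looking horns do harbor some inflammatory cells.

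Beneath a deep unexposed lesion, compare the spread of brightness with that in the controls. Coronal signal reaching well beyond the normal horn indicates inflammation. The comparison is visual, lacks a validated threshold and has no established diagnostic accuracy. Do not fall back on the ratio of peak pulp signal to deep masseter signal, which is unreliable for telling unexposed lesions from sound teeth.

Around an exposure, expect that ratio to fall. The dark zone coincides with dense inflammatory cells and does not signify healing. Less free water may account for it, although air, debris or tissue loss could contribute. Inflammation extends past its edge. A root canal may also lack signal while uninflamed, possibly because it is thinner than the slice.

Build the map of advanced lesions from MRI, micro-CT and controls together, and use the sections to detect early pulpitis and grade severity.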